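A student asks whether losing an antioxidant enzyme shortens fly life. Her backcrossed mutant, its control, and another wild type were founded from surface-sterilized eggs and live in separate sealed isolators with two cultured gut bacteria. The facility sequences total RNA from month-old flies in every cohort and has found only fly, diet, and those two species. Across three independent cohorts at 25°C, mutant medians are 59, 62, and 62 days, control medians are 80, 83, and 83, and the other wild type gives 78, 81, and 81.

The telling detail is that aged flies from every cohort contain no foreign RNA beyond their diet and the two bacteria they were given.

**Question 1. When can a lifespan gap between stocks arise from infection, and could it here?**

It can arise when a virus persists unnoticed in a stock, as Nora virus often does by spreading through feces. An infected mutant looks falsely frail, while an infected control living 45–60 days can lend a mutant an apparent gain of roughly 30–60%, although that size is uncertain. Here, sterilizing the eggs interrupted fecal transmission, and the isolators guarded against its return. Sequencing older flies would also have revealed reinfection or an agent carried inside the egg, such as sigma virus. Infection does not explain this gap.

**Question 2. Does she need to prepare the stocks again before analyzing?**

She does not. Stocks of unknown status call for RT-qPCR and, if any is positive, bleaching of embryos, recolonization from a clean source, and further testing. Her husbandry and records already serve those purposes. The absolute lifespans support this, because both reference lines fall within the 70–90 days that healthy wild types can reach at this temperature.

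**Question 3. How should she analyze the data, and what follows?**

First, she takes each cohort median as one observation, because counting flies as independent can turn vial effects into apparent genotype effects. Second, she averages the medians, obtaining 61 days for the mutant, 82 for the control, and 80 for the other wild type. Third, she runs ANOVA on the nine medians with a correction such as Tukey's. The 21-day deficit is far larger than the three-day spread within each line. Fourth, she reports the reduction as 21/82, or about 26%. Finally, she tests a rescue construct or an independent allele to tie the shorter life to the enzyme.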